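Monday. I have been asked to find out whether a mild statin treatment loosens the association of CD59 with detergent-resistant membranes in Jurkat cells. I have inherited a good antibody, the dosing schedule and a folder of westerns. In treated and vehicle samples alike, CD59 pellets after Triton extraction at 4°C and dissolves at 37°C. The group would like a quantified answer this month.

I could simply repeat those blots, but what would a partial loosening look like? Probably just like this. A feeble association can survive the cold, and a healthy one still fails at 37°C. More replicates won't fix that. I need conditions where untreated membranes are only just holding on.

So I'll first run vehicle cells at 15, 20 and 25°C, looking for the onset of release. The suggested 20°C rests on little evidence, and none of that comes from T cells. I'll lock in my choice before touching treated samples.

Both groups then get 1% Triton X-100 for exactly 10 minutes at 4°C, my chosen temperature and 37°C, with buffer equilibrated beforehand in a controlled block. I'll pellet at 1,000 × g for 5 minutes, clear the supernatant at 17,000 × g for 10 minutes at the extraction temperature, and blot equal proportions. Cytosolic GFP cells will reveal poor lysis or carryover.

I'll apply Welch's t-test to pellet/soluble ratios from three independent cultures per group. A drop confined to the middle condition would mean loosened association, though it wouldn't tell me why.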